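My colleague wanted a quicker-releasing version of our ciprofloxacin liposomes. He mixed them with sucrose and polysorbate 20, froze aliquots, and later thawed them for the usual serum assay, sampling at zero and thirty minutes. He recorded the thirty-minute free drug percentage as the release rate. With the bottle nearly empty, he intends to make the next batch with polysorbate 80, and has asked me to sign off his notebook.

Most people would likewise read the endpoint as a rate and treat the two polysorbates as interchangeable. Both shortcuts fail here.

The endpoint includes drug that leaked during freeze-thaw. He should report the starting free percentage, R0, as the burst, then calculate 100 × (R30 − R0)/(100 − R0), with R30 as his endpoint. Running unfrozen and surfactant-free frozen controls will probably show that surfactant chiefly raised the burst. Whatever stays inside leaves about half as fast as it would without freezing, because much of it has crystallized.

The substitution would risk the whole batch, since sucrose does not stop polysorbate 80 from agglomerating frozen liposomes. He should reorder polysorbate 20 or try Brij 30, which also keeps them dispersed and mostly affects the burst. This guidance comes from a single formulation, so he should freeze a trial aliquot and watch for sediment or worsening turbidity for half an hour after thawing.

For quicker release across the whole curve, he should skip freezing and use 0.2–0.4% polysorbate 20 under hypotonic conditions.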